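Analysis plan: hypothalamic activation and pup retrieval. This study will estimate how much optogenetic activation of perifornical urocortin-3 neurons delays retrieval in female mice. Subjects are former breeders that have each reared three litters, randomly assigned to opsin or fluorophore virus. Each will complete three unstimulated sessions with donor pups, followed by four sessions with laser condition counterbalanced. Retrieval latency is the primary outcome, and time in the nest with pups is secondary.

Initial baselines can mask suppression when they provide a virgin female's first experience of pups and thereby establish parenting. These subjects have each reared three litters, so that learning long predates the study, and the conventional baseline-first schedule will be retained.

We will analyse latency in the four counterbalanced sessions with a mixed-effects survival model, censoring failures to retrieve. Predictors will be virus, laser, their interaction, session and baseline performance, with a random effect for mouse. The virus-by-laser interaction will estimate suppression, and conclusions will be limited to experienced females.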